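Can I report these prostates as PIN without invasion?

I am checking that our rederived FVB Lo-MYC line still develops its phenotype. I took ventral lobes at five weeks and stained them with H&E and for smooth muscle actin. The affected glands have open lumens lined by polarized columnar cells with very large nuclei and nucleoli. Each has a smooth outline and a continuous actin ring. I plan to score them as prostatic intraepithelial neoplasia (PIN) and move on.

Yes, go ahead. Actin becomes misleading when cribriform glands lose their sheath while still in situ, and then you need keratin 5 or p63 to help distinguish them from carcinoma. Your glands all have unbroken rings and nothing extending into stroma, so there is no doubtful border for an extra stain to resolve. The architecture you describe is ordinary PIN, which this line develops by about four weeks, and striking nucleoli are typical of it. Report PIN with no invasion seen in the sections examined, along with the fraction of mice affected.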